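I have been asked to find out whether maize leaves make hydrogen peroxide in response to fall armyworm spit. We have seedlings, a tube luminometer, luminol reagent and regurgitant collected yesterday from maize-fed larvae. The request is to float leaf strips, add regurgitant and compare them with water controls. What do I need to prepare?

The regurgitant needs dialysis first. Crude *Mythimna loreyi* secretions suppress luminol light even at 1:500 and can hide a rice leaf's entire burst. Heating is unlikely to remove a small inhibitor, and dilution weakens the elicitor too. I will dialyze against cold water with a 3.5 kDa cut-off, apply what stays inside at 1:100, and read before treatment and at one, three and five hours. My conclusions will cover only large elicitors. That evidence comes from another insect, so I will also check that 2 µM H2O2 adds as much light in my preparation as in water.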